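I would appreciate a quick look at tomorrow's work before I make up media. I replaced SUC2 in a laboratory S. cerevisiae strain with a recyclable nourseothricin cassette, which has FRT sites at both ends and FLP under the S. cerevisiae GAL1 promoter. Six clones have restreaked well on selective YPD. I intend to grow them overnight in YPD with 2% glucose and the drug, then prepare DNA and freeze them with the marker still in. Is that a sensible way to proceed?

Yes, go ahead with the overnights. The recyclable cassette that calls for expansion on plates is the SAT1-flipper whose FLP is controlled by the Candida albicans MAL2 promoter. That promoter is leaky in S. cerevisiae, and strains carrying the cassette struggle in nourseothricin broth. Your FLP is under GAL1, which glucose represses tightly, so you have no reason to change your routine.

Inoculate a single colony of each clone into 5 mL of YPD at your lab's established nourseothricin dose. Include a tube of the untransformed parent, which should stay clear, and shake everything overnight at 30 °C.

Next day, bring a portion of each culture to 15% glycerol and store it at −80 °C. Spin down the remainder for genomic DNA. Check the two integration junctions and the absence of the SUC2 coding region, using parental DNA for comparison, and retain the clones that pass.

Keep them on glucose until you want the marker removed. At that point, induce with galactose in drug-free medium and screen for sensitive colonies.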